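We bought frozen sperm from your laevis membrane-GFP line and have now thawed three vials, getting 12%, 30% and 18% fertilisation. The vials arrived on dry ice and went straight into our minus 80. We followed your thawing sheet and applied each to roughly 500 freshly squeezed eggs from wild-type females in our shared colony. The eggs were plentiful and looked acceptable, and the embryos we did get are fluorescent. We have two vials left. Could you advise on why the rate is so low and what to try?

Frozen laevis sperm usually fertilises far less well than fresh, so your rates need not mean faulty vials. The likeliest thing to improve is egg quality, which appearance predicts poorly.

Before thawing another, ovulate three or four females rested for at least three months and test their eggs with fresh wild-type testis. Use a clutch that gives over 80% cleavage at about two hours.

Next, check handling, since leftover buffer dilutes the sperm and motility fades quickly. Have the eggs drained and in a single layer before thawing, then apply the sperm immediately, mixing gently with a cut tip.

Meanwhile, raise your fluorescent embryos, as they may be enough to establish the line. If good eggs still fertilise poorly, keep the last vial and contact us about replacement sperm or a male.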